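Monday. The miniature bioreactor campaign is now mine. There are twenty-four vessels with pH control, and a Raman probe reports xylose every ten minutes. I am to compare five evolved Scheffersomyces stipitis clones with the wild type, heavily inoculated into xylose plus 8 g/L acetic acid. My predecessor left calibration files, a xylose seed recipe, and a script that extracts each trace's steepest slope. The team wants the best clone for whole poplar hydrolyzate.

What will poplar demand? The cells must finish glucose, then start on xylose with acid present. Evolution may have improved that changeover, yet xylose seed bypasses it and the steepest slope ignores it. I could pick the wrong winner.

So all six strains get both glucose and xylose seeds, taken with sugar left and washed. I will replace the slope with xylose used / (time × mean biomass), over one window from inoculation to before any vessel runs out. A flipped ranking is only a thinly supported possibility, but if my two lists differ, poplar calls for the glucose-seeded winner.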